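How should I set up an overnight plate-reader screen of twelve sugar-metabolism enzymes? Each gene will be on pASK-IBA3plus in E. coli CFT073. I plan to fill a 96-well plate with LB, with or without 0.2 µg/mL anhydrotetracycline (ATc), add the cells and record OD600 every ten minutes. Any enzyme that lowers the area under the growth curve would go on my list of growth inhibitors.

**Best answer:** Add the ATc partway through the run, or all twelve enzymes could make your list. In LB, that dose given at inoculation slows CFT073 carrying pASK-IBA3plus with no insert at all. Your curve areas would mix that slowdown with whatever the enzymes do. Plasmid-free wells would give no warning, because their growth is not significantly affected.

Start three independent cultures of each construct, the empty-vector strain and the plasmid-free host, in paired wells without inducer. When they reach OD600 0.5, pause the reader and bring one well of each pair to 0.2 µg/mL ATc. Convert plate readings to their cuvette equivalent when judging this density, since the light paths differ.

Induced at that point, the empty vector causes no detectable inhibition, while a strong inhibitor still arrests growth. Confirm that the treated and untreated empty-vector curves overlap in your plate. Few doublings will remain, so treat this as a screen for strong effects. List an enzyme as a hit when its curve falls reproducibly below that of the empty vector induced at the same density.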